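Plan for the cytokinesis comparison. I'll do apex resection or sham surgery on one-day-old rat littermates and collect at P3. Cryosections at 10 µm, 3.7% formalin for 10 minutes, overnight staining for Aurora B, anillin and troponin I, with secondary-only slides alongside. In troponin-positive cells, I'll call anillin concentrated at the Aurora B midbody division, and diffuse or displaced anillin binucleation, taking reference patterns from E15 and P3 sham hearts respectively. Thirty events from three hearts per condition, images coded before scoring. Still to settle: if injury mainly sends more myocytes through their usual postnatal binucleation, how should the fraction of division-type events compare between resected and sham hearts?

If this gave a wrong answer despite clean secondary-only slides, I would look first at the reference patterns. E15 and P3 tissue could stain differently because of age, making weak anillin look like failed cytokinesis. But you are scoring position relative to Aurora B, and poor anillin focusing is mechanistically tied to the furrow defect behind binucleation. Your experimental groups are also both P3 littermates. Age would have to make focused anillin unrecognisable at P3 to hide a real increase, which is unlikely in lightly fixed thin sections. Dividing non-myocytes on the same slides will show that it remains detectable.

Those non-myocytes are the other possible blind spot, since injury increases their proliferation and an overlying midbody could be assigned to a myocyte. Several of your thirty events would need misassigning to create a convincing rise. Requiring troponin-positive cytoplasm on both sides of the midbody through the focal depth makes that unlikely.

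If injury mainly drives the usual binucleation, the division-type fraction should be low and about the same in resected and sham hearts, even if cytokinetic events become more frequent. It could fall somewhat if the extra binucleation dilutes residual true divisions. A clear rise would instead point to a shift towards division.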